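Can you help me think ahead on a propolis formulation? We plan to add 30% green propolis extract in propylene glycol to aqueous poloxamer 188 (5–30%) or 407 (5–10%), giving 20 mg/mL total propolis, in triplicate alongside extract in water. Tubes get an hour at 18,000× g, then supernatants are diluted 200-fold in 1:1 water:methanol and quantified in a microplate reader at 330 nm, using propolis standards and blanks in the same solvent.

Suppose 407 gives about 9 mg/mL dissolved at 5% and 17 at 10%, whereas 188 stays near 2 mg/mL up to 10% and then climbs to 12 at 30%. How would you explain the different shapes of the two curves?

Absorbance at 330 nm responds mainly to conjugated phenolics in green propolis, such as artepillin C and other cinnamic acid derivatives. Poloxamer also remains in the supernatant, so its contribution deserves consideration. It is, however, a saturated polyether with no chromophore at this wavelength, and even 30% becomes only 0.15% after dilution. Trace additives would have to mimic tens of micrograms per millilitre of strongly absorbing extract to explain the rise, which is implausible. Without solubilisation, both curves would stay near the water control.

Fine droplets that escape centrifugation could also dissolve in the methanol and be counted. An hour at 18,000× g should clear coarse resin, making this an unlikely explanation for such large trends, although "dissolved" here includes material carried in micelles. Propylene glycol, at roughly 5–7% in every tube, can raise the baseline but cannot produce the different shapes.

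The likeliest explanation is therefore the difference in micellisation. Poloxamer 407 has a long hydrophobic block, roughly 56–65 propylene oxide units, and is already micellar at 5% around room temperature. Additional polymer supplies additional cores, giving nearly proportional uptake of about 0.17–0.18 g of propolis per gram before baseline subtraction. At 17 mg/mL, 85% of the added propolis is recovered, so this curve must soon flatten as the supply runs out. Poloxamer 188 has only about 27–30 such units and remains largely as single chains at low concentration, leaving solubility near the likely aqueous baseline of 2 mg/mL. Somewhere above 10%, it forms enough micelles or mixed aggregates with propolis for the curve to climb, but its smaller, wetter cores carry less per gram of polymer. The bend marks an apparent aggregation threshold for this mixture and temperature, whereas the corresponding bend for 407 lies below the tested range.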